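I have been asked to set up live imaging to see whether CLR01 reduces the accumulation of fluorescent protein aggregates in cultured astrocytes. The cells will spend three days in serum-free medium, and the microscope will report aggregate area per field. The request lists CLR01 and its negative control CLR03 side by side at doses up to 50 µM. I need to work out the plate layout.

That 50 µM CLR03 catches my eye. Serum-free fibroblasts tolerate that much CLR01, but above about 17 µM, CLR03 lowers their metabolic viability within a day, so matching there stops at 15 µM. My control might not be inert either.

For astrocytes over three days, I'll first test both compounds at 5, 15, 25, 35 and 50 µM, requiring MTT and nuclear counts of at least 90% of vehicle. Then I'll pair doses where both pass, compare higher tolerated CLR01 doses with vehicle, and track viability alongside the imaging.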